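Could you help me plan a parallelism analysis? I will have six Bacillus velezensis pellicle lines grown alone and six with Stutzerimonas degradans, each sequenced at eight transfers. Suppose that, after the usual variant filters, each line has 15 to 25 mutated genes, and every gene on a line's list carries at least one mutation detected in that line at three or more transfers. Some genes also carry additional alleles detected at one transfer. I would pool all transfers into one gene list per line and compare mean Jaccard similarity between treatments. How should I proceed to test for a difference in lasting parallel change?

Go ahead with the pooled lists. Pooling causes trouble when a mutation detected at a single time point is the only reason a gene is on a line's list. If the other line lacks that gene, it enlarges the union but not the intersection and lowers similarity. A treatment gap can then depend on changes that never lasted.

In the data you describe, every listed gene already has a persistent mutation in that same line. A gene counts once however many alleles it carries, so your briefly detected alleles add nothing to any list. Removing them would give identical gene sets, identical similarities and an identical test. One analysis is enough.

1. Apply the same variant filters to all twelve lines, removing ancestral and synonymous variants and those below 5% cumulative frequency within a line.
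2. Collapse the remaining mutations from all eight transfers into one gene set per line, including fluctuating as well as fixed mutations.
3. Calculate J = |A∩B| / |A∪B| for the fifteen pairs within each treatment. Average each group, and subtract the monoculture mean from the coculture mean.
4. Test the gap by reassigning treatment labels among whole lines, because pairs that share a line are not independent. There are 924 ways to choose which six lines get the coculture label, so you can calculate the gap for all of them. The two-sided P value is the fraction with an absolute gap at least as large as yours.
5. Report both means, the gap and the P value, and state that every listed gene had a persistent mutation.

Any difference belongs to the coculture setup as a whole, which includes mixed DNA and mapping to two genomes as well as the partner. Use the pooled comparison as your test of lasting parallelism between the two setups.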